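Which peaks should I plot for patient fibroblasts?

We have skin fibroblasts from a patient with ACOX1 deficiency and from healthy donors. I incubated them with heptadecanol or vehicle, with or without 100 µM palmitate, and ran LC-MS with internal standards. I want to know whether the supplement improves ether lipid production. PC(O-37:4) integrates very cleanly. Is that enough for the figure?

The palmitate in your medium is what catches my eye. In wild-type HeLa cells, it strongly reduces labeling of ether phosphatidylcholine (PC). In HeLa cells lacking peroxisomal beta-oxidation, it leaves ether PC unchanged while bringing ether phosphatidylethanolamine (PE) nearly back to normal. Your clean peak could therefore miss a real improvement, and pooling the classes would mute it.

Lead with PE(O-39:7), and give PC(O-37:4) its own plot. For each, calculate (peak area / class standard area) × standard amount / mg protein, then subtract the corresponding culture that received no heptadecanol. Look for a PE increase within the patient line, and set the resulting level beside donor cells both with and without palmitate.

This behavior is known from one dose and time in HeLa, so verify it in fibroblasts. Both markers should be abundant and build up during labeling, and other labeled ether PEs should track yours. If palmitoyl diacyl PC climbs as other PCs decline, suspect altered PC composition before concluding that the pathway is inhibited.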